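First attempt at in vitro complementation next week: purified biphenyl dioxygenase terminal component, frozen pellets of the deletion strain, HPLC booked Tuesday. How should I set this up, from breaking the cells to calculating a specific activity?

Use the deletion lysate to supply excess ferredoxin and reductase, and make the purified oxygenase limiting. The pellets must come from cells expressing those partners, so try a pilot before Tuesday.

- Resuspend each gram in 2 to 3 mL of cold 50 mM MES, pH 6.5, with 5% glycerol. Sonicate on ice, spin at 20,000 g for 30 minutes and measure protein. Use it fresh and avoid EDTA.
- For 200 µL reactions, start with 2 to 5 mg/mL lysate, 5 to 20 µg oxygenase, 50 µM fresh ferrous ammonium sulfate and 1 mM NADH.
- Add 100 µM biphenyl from DMSO and shake at 30 °C in capped glass vials with ample headspace.
- Stop triplicates at 0, 2, 5 and 10 minutes with an equal volume of acetonitrile, then spin. Avoid acid, which dehydrates the dihydrodiol.
- Include controls without oxygenase and without lysate, plus wild-type lysate if available.
- Run a C18 water/acetonitrile gradient, monitoring the dihydrodiol near 303 nm against a standard.

Divide the initial slope in nmol/min, corrected for background and dilution, by milligrams of purified oxygenase. Doubling oxygenase should double the rate; otherwise, use less enzyme or more lysate. Repeat that check if you raise the dose to boost a weak signal, since a large excess might tie up scarce partners and lower the rate.

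If the strain retains BphB, it may consume your product. In that case, or without a standard, measure biphenyl loss against the oxygenase-free control.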